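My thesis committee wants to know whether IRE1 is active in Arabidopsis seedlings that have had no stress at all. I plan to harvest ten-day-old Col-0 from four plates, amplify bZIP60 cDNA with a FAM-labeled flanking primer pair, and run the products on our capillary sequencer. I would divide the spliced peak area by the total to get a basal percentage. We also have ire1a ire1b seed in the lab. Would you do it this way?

Dividing the whole spliced peak by the total is the usual calculation, but it will give you a basal percentage even if there is no splicing. A faint peak appears at that position from genomic DNA and from IRE1 double mutants, possibly because the double hairpin at the splice site generates it during PCR.

Grow your mutant alongside Col-0. Amplify both cDNAs with a no-template reaction and replicates of fresh genomic DNA at matching unspliced template input, and analyze them all in one capillary run. Should the no-template well show the peak, clean up and redo the PCR.

Take the genomic DNA mean plus three standard deviations as your cutoff. If that background is stable, subtract it when estimating amounts, and check that the mutant comes out near zero. Give a percentage only if dilutions show both peaks to be linear, since the unspliced one is likely to saturate.

If uncorrected Col-0 clears the cutoff and the mutant does not, tell your committee that you detect basal splicing. If Col-0 stays below it, tell them that splicing was not detected above background.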